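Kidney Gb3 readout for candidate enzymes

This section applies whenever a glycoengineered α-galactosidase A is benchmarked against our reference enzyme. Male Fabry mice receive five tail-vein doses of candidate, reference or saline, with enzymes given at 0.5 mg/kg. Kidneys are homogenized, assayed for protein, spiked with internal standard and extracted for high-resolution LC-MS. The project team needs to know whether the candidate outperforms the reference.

1. Scan m/z 750–1600 in positive mode and extract protonated ions within 2 ppm. Beware of sodium adducts, whose potassium counterparts mimic hydroxylation within 0.021 Da.
2. Lock the target list using saline and treated pools, covering about C16–C26 and unsaturated variants, so that results cannot influence selection.
3. Sort targets into non-, mono- and di-hydroxylated classes, since only the first responds appreciably. Ordinary d18:1/16:0 Gb3, neutral mass 1023.67, is non-hydroxylated, and each extra hydroxyl adds 15.9949 Da.
4. Normalize to standard and protein, then total each class per mouse, making animals comparable.
5. **Base the verdict on non-hydroxylated Gb3.** Give the candidate/reference ratio of geometric means and its confidence interval. About half of overall kidney Gb3 persists with either enzyme, so including it can hide a better candidate.
6. Tabulate 100 × treated/saline for all classes and their total, because an emptied responsive class does not mean a cleared kidney.
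7. Verify that hydroxylated levels resemble saline, as this rule rests on limited data. Flag any candidate that lowers them.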